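**Validating a nocodazole stock**

Read hastily, a pull-down can make a poorly binding mutant look respectable. Captured partner protein is divided by the bait protein recovered on beads. Yet under stringent washing, more bait can stay attached when its partner binds, for unsettled reasons. The normal partner gets the larger divisor, and the gap narrows. Any reference that responds to the tested variable can skew a comparison like this.

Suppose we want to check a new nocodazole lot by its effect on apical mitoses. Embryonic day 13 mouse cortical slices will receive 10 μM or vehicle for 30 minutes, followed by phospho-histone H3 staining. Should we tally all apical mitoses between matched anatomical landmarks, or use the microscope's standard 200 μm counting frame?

A frame gives mitoses per length, with mitoses corresponding to captured partner and apical length to recovered bait. Nocodazole can thin the wall and stretch that length about 1.2–1.3-fold, cutting density by around 20%. This could hide a modest accumulation or suggest a loss, and a good lot might be rejected. The pull-down is rescued by a known bait input, whereas tissue needs landmarks to define the starting amount. Use the landmark tally, and check expansion locally, since laboratories report mixed results.

1. Image treated and vehicle slices before and after incubation.
2. Trace the curved apical surface between the same landmarks, and count all apical mitoses along it after staining.
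3. Divide the treated after/before length ratio by the vehicle ratio.
4. Multiply any treated per-length density by this factor. Landmark totals already include the correction.
5. Compare only corrected values, and don't reject a lot for a flat count, as mitoses may not accumulate within 30 minutes.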